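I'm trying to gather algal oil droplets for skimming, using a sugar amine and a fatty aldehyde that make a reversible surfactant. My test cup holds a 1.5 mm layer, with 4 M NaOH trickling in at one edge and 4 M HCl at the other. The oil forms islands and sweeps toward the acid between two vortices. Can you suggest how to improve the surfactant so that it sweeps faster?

Your 4 M feeds are both much denser than the bath, and they could drive those vortices without any surfactant. Sweeping toward the acid does not prove Marangoni flow.

Before reformulating, omit the amine and then the aldehyde, holding feeds and depth constant. Measure vortex speed and island formation separately. If speed holds while islands disappear, optimise the surfactant for gathering and adjust the feeds or depth for sweeping. Buoyancy is the suspected but unconfirmed driver, so check whether matching feed and bath densities slows the vortices.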